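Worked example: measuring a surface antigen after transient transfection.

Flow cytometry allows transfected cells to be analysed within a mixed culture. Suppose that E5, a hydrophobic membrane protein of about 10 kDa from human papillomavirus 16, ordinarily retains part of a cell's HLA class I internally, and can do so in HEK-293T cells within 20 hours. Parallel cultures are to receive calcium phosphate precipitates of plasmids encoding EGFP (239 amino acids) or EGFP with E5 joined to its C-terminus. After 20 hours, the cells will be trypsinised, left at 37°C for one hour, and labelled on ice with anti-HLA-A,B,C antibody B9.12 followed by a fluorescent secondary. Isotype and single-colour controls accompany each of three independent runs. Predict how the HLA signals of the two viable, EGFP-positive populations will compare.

The EGFP-E5 population should have a lower surface HLA signal than the population expressing EGFP alone. Its histogram will shift to the left while remaining above the isotype control, because E5 retains only part of the class I pool.

EGFP is about 27 kDa, nearly three times the mass of E5, so one might wonder whether it would stop E5 from working. To abolish the effect, it would have to prevent membrane insertion or cover the surfaces involved in retention. However, EGFP folds independently into a compact, soluble domain that stays outside the bilayer, whereas E5 acts largely through hydrophobic segments within the ER and Golgi membranes. Attaching it to one end should leave those segments available, so the fusion is likely to remain active.

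Twenty hours is long enough for retention to take effect in these cells. Both cultures experience the same precipitate, trypsin treatment and recovery, and E5 continues to restrict delivery of new HLA during the hour at 37°C. Staining intact cells on ice then limits trafficking and detects only surface molecules. Gating on viable, EGFP-positive cells keeps untransfected neighbours from diluting the difference.

For each run, compensate using the single-colour controls, subtract the isotype background, and divide the median HLA fluorescence of the EGFP-E5 cells by that of the EGFP cells. The ratio should be below one, although its exact value cannot be predicted from the information given.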